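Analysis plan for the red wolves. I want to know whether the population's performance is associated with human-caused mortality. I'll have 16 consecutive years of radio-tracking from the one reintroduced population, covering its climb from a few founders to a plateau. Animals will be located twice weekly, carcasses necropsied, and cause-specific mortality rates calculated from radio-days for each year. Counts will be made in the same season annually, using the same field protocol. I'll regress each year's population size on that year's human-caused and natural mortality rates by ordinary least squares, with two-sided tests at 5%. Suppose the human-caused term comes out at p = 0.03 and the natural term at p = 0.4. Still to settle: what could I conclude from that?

I'm wondering how many independent observations these sixteen years contain. Most wolves counted one year are still there the next, and the population follows a single climb to a plateau, so neighbouring counts might correlate at roughly 0.8 to 0.9. Two mortality rates won't explain that curve, and much of it will remain in the residuals. Human-caused mortality could easily drift too, as wolves spread towards roads and private land.

If the residual autocorrelation is 0.8 and the predictor's is 0.5, the effective sample is roughly 16 × 0.6/1.4, or seven years, and the standard error is understated about 1.5-fold. A p of 0.03 corresponds to a t near 2.4, which would fall to about 1.6, giving p around 0.15 to 0.2. A shared trend could do worse, even producing a positive coefficient because both wolves and killing increased with time.

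I also see a mismatch in timescale. Mortality acts on the year's change in numbers, whereas population size accumulates all earlier births, deaths and releases. Ten extra percentage points of mortality remove about five wolves from fifty, which is small beside a climb that might span a hundred. The regression will mostly compare early years with late ones. In those early years, one death among ten collared animals also moves the rate by ten points, so the natural term has little chance of being estimated well.

I couldn't conclude that human-caused mortality is associated with performance, that natural mortality is unimportant, or that their effects differ. The p = 0.03 is probably overstated and could reflect the time trend alone. I would instead model annual growth, ln(N next year/N this year), against mortality over the same interval, accounting for density, releases and removals, and check the residual autocorrelation. A negative coefficient across those fifteen intervals would support the association you want to test.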